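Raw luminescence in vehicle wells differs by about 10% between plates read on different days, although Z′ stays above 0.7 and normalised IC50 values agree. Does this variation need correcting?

No, it doesn't need correcting. A 10% shift in raw luminescence between days is normal, since the units are relative and move with reagent age, temperature, incubation time and the amount of cells or enzyme in the well. Normalising to each plate's own controls already removes it. Your Z′ shows that the controls are well separated within each plate, and the matching IC50 values show that the shift isn't reaching your results.

Carry on with vehicle and full inhibition controls on every plate, and combine days using normalised values. For reporting, fit each independent run separately and give the geometric mean IC50 with its confidence interval, because IC50 errors are roughly symmetrical on a log scale.

It is useful to log the raw vehicle mean, Z′, reagent lot and a reference compound's IC50 for each run, since normalisation can hide a slow decline. I'd only investigate if the signal fell steadily over several runs, Z′ headed towards 0.5, or the reference IC50 moved more than two- to threefold. In that case, try fresh reagent first and check that plates and reagent have reached room temperature before reading.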